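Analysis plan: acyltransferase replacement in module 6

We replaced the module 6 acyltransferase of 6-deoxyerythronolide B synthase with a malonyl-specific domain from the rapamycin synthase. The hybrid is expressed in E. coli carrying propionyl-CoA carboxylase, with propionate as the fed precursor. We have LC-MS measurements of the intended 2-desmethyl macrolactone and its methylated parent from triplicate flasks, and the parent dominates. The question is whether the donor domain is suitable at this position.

The existing flasks will be scored as undetermined. Propionate boosts methylmalonyl-CoA, whereas malonyl-CoA is tightly regulated, spent on fatty acids and depleted in stationary phase. Our working model is desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], with S the selectivity of the whole module. Even a module that prefers malonyl-CoA can therefore make mostly parent. Raising the supply can move the ratio over a hundredfold, so that comes before any verdict.

1. We will integrate Rhizobium trifolii matC, encoding a malonate importer, and matB, encoding a malonyl-CoA ligase, at a neutral site under lacUV5. Malonate does little without them. We will leave bioH and the biotin supply alone, because propionyl-CoA carboxylase needs biotin.

2. Hosts with and without matBC will each be tested with and without malonate.

3. Cultures will grow in rich defined medium to an OD600 of 0.6 and be cooled to 18 °C. All will receive 0.1 mM IPTG and 20 mM propionate, which the other modules require. The malonate arms will also receive 20 mM neutralized sodium malonate. Harvest will follow six days later.

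4. We will report both absolute titres and their molar ratio for every host and feed, flagging any surrogate standard. A supply limitation will be accepted if desmethyl titre itself rises and the rise depends on both matBC and malonate.

5. We will choose a working dose by titrating malonate at fixed propionate, following titre and growth, since high doses slow the cells.

6. If the ratio barely changes, we will check that malonyl-CoA increased, using LC-MS or a parallel RppA culture whose flaviolin is read at 340 or 520 nm. Only then will we investigate folding or ketosynthase gatekeeping.

Suitability will be judged from the malonate-fed matBC cultures. Evidence for the size of the response is narrow, so these controls must establish it for our domain. A favourable ratio may still come with a low titre.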